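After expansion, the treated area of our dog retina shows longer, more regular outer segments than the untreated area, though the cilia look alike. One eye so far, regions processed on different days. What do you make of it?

It could be a real treatment effect, but for now you can't separate it from processing day or retinal location. Similar cilia are no argument against rescue, since outer segments can recover without obvious ciliary change.

Processing is the main rival, because outer segment membranes are much more sensitive to fixation delay, handling and denaturation than axonemes. Check how each region was fixed, since 15 minutes in PFA can leave dog outer segments broken and swollen while cilia look normal. Matching cilium widths would argue against different expansion factors, but wouldn't establish equal preservation. Next come natural regional differences in length and degeneration, then oblique sectioning, which makes outer segments look short and ragged.

The quickest check is to look at unexpanded sections from both areas, stained together for rhodopsin and with peanut agglutinin. If the difference persists, expansion didn't create it. More rows of photoreceptor nuclei in the treated area would strengthen the case, as would any matching in vivo OCT findings.

Then expand both regions together, ideally as one section crossing the treatment boundary, with a marker of transduction if this is gene therapy. Measure intact outer segments in 3D, blinded and corrected for each gel's expansion. A change that follows the boundary would be persuasive. If no such piece remains, process several pairs at matched eccentricity.

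Compare the same locations in an untreated or vehicle-injected eye, and replicate in more dogs before claiming rescue, since all these cells still represent one animal. Fix those eyecups in 4% PFA for 3 hours, then 2% for 24 hours, to preserve outer segments better.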